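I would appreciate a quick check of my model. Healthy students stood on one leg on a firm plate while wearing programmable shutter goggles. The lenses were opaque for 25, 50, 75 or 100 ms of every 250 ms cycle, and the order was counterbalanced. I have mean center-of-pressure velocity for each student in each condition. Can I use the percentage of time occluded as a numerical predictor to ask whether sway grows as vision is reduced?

Yes, go ahead with the trend analysis. Goggle levels lose their ordering as a dose when lengthening the dark period also slows the flicker. Your cycle always lasts 250 ms, so every condition runs at 4 Hz, and the occluded share rises through 10%, 20%, 30% and 40%.

Fit a mixed model of velocity against that percentage, allowing for repeated measurements within students. Check the residuals for curvature as you normally would, and report the change in velocity per ten percentage points with its confidence interval.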